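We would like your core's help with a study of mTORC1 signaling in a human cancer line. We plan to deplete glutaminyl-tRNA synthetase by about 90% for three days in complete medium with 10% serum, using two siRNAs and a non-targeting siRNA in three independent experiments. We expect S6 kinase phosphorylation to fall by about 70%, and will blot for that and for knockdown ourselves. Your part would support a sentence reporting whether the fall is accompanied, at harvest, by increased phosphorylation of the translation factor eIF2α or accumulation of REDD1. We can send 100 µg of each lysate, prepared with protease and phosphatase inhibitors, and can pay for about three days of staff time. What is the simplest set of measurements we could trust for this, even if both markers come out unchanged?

What does the sentence require of me? It asks whether two markers are elevated at harvest, so my starting point is immunoblotting the same lysates for eIF2α phosphorylated at serine 51, total eIF2α and REDD1.

Could I miss a real response after three days? Yes. Uncharged tRNA can activate GCN2, but the resulting induction of GADD34 promotes eIF2α dephosphorylation. REDD1 is short-lived, so reduced translation could offset increased transcription. Either marker might rise and then subside.

Do I therefore need a time course, ATF4 blots or tRNA charging assays? I would if you were excluding these pathways as causes, but an earlier peak would not falsify a statement about harvest.

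Could handling or off-target effects mislead me? Your inhibitors, matched controls, two siRNAs and three experiments address those reasonably well.

What would make me distrust an unchanged result? The antibodies might fail to register an increase, or a faint band might not be REDD1. Your samples alone cannot resolve that, so I need a positive control.

Is there enough material? Three conditions in three experiments give 3 × 3 = 9 lysates. Three blots at 20 µg each use 3 × 20 = 60 µg of each, within your 100 µg.

What would I run, then? I would do those three blots, normalizing phosphorylated to total eIF2α and REDD1 to total protein, and report each siRNA's fold change with its uncertainty. My two precautions are to include your line treated for a few hours with thapsigargin or vehicle, and to dilute that induced lysate to confirm linear detection. I cannot confidently predict either marker, but I am confident that this fits about three days and, if the controls respond, could support “no detectable increase at harvest.”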